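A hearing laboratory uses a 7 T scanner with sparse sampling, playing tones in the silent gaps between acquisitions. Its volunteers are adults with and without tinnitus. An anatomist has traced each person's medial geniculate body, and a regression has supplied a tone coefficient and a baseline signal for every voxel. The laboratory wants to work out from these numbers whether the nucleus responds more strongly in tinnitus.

The usual approach averages the strongest voxels in each tracing and subtracts the group means, which wrongly takes equal measurement bias for granted.

Each voxel mixes signal from the nucleus, vessels and adjacent tissue. The outline determines which mixtures compete for selection. Write the measured amplitude, 100 × mean coefficient / mean baseline in the selected voxels, as

A = T + b,

where T is the true response and b is the method's bias. With Δ denoting the patient mean minus the control mean,

ΔA = ΔT + Δb.

If generous tracings catch extra activation mainly in patients, Δb masquerades as an effect. Now remeasure everyone with an atlas template, keeping the selection rule. T cancels:

D = A(traced) − A(template), so ΔD = Δb(traced) − Δb(template).

Comparing D between groups therefore tests outline dependence. Use blinded tracings, and do this separately for the top 10% by each condition's t-statistic and by one omnibus F-test.

Claim a difference only if ΔA keeps its sign and rough size across outlines. Limited collicular evidence suggests that outlines matter most, but this subtraction cannot identify the accurate one.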